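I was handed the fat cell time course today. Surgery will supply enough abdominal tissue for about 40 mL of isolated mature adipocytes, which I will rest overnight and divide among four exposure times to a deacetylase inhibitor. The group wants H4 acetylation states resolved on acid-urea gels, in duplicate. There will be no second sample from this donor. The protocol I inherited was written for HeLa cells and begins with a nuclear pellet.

Making that pellet could cost me half my histones or more, so I'll skip it. These cells are nearly all oil, and acid precipitates most nonbasic protein, so whole cells should give an extract that is roughly two thirds histone. I'll Dounce them straight into 0.33 M sulfuric acid, spin gently and discard only the oil. Pellet and liquid then rotate together for two cold hours before ultracentrifugation and precipitation of the supernatant. The evidence is limited, so I'll check recovery by blotting extract against whole cells at equal cell equivalents.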